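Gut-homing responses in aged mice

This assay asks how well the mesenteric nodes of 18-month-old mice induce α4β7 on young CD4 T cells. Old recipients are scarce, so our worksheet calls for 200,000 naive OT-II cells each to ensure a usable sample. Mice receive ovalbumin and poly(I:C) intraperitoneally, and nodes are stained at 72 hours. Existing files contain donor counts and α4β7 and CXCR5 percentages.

The pairing of 200,000 cells with a 72-hour harvest needs attention. In standard recipients, 50,000–200,000 cells yield a higher nodal α4β7+ fraction at that time than 5,000, the reverse of what competition for priming predicts.

1. Set up all three doses with identical immunization. The evidence comes from one system and may not extend to old hosts.
2. Harvest on days 3 and 5. The excess disappears by day 5, so a late check misses it.
3. Compare nodes on day 3, because low-dose blood contains too few donor cells.
4. Subtract low-dose from high-dose percentages for each marker and day, with confidence intervals. This sizes the bias. Expect none detectable for CXCR5.
5. Weigh terminal blood and divide each subset's donor cells per gram by its node count. Similar ratios, the usual outcome, argue against altered exit, though survival and tissue entry also matter.
6. Put the smallest adequate dose on the worksheet. If it remains large, keep a low-dose node control and flag early values as dose-dependent, so that nobody attributes them to age.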